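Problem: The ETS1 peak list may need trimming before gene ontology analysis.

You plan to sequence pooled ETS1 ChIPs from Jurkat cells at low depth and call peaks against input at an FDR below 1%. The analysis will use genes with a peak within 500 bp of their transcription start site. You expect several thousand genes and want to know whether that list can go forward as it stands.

Solution: It can. Significant ETS1 peaks cause trouble when you are listing enhancers, because the quarter or so outside a primary T cell DNase map are nearly all distal and largely fail ChIP-qPCR. That situation calls for testing score-matched distal peaks inside and outside the map before choosing a filter.

Your genes are selected through promoter peaks alone. For those, the usual FDR cutoff is enough, and filtering on accessibility barely changes the list. Call the peaks as planned, assign them to their promoters, and run the ontology analysis.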